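An input adjusted for a ready responder can leave a reluctant one looking incapable. I have been reading about the enzyme CaMKII, whose alpha clusters settle in a moderate centrifuge spin. Its beta clusters, probably smaller or less dense, mostly need far more force and so seem not to exist.

Neuron labelling has a similar trap. A dilute viral driver switches on fluorescence in the hippocampus, but that dilution can leave infected Purkinje cells in the cerebellum dark, probably because cell types differ in how many copies they need.

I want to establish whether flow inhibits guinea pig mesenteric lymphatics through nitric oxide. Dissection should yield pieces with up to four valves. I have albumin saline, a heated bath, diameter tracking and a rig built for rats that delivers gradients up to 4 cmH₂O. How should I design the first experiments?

I would be borrowing a stimulus from another target, whose threshold may be lower. The gradient is my spin speed or driver dose, and a long piece, receiving less shear, could be my silent responder. I might invent a species difference.

In rats, three- or four-valve segments rarely respond to these gradients in albumin saline, probably for want of shear. Most respond if they have only two valves or receive 1 mM luminal L-arginine. For guinea pigs this is only a suspicion, so I will compare short, long and supplemented long pieces. Inhibition in the first or last group alone would show that plain long pieces conceal the capacity. As arginine often defeats 100 µM L-NAME, I will reserve blockade for separate, unsupplemented vessels that have already responded to flow.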